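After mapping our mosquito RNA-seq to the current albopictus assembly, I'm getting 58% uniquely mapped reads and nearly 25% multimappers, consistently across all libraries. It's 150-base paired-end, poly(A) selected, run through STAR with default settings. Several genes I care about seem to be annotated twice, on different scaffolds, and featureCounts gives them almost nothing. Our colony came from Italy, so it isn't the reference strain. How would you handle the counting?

I'd quantify with Salmon and sum the redundant copies as one gene. Your duplicates are probably uncollapsed haplotypes, a familiar problem in albopictus assemblies, and featureCounts discards multimappers by default. Strain divergence is more likely to contribute to your unmapped reads.

1. Confirm that the multimappers mostly hit two loci, rather than rRNA or repeats. Also check your assembly version, since AalbF5 is much less redundant than AalbF2.
2. Align each suspect pair and its flanks. Near-identical sequence with the same neighboring genes suggests haplotigs, especially if public genomic reads show half depth. Different neighbors suggest real paralogs.
3. Run Salmon with genome decoys and --gcBias. Use --keepDuplicates so identical transcripts retain their IDs.
4. Give confirmed pairs one gene ID in your tx2gene table, then use tximport and DESeq2. Report indistinguishable paralogs as a group too.

For a quick check, rerun featureCounts with -p --countReadPairs -M --fraction and sum each pair. If your genes recover, you have the explanation. If not, check strandedness and overlapping annotations. Masking confirmed haplotigs and remapping is better if you also need variant calls.

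For the remaining 17% or so, read STAR's log. If most are "too short", trim adapters first, then try lowering --outFilterScoreMinOverLread and --outFilterMatchNminOverLread to 0.5 on one library.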